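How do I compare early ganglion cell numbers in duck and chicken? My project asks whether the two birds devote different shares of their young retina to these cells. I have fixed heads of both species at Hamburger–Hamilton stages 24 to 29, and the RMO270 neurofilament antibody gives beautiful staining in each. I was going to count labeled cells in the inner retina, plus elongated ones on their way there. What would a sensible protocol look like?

Change what you count to nuclei that are positive for Islet1 and negative for Prox1. RMO270 detects neurofilament-M, which chick amacrine, horizontal, bipolar and photoreceptor precursors all make transiently. RA4 shares this fault. Amacrine and horizontal precursors also move inward, so selecting elongated or inner cells will not remove them. The overcount is unmeasured but probably substantial, and your species difference could simply reflect overall neurogenesis.

1. Pair specimens by stage, since ducks develop more slowly. Take 10 µm sections at a consistent site, 50–600 µm from the optic nerve head in chicken and at the corresponding central site in duck.
2. Label with mouse anti-Islet1, starting at 1:50, rabbit anti-Prox1 at 1:5,000 and DAPI. Mouse anti-Hu C/D at 1:100 can replace Islet1, but it shows migrating cells better, so use the same marker in both birds.
3. Score thin confocal planes from one retinal surface to the other, dropping Prox1-positive horizontal cells. Divide by total DAPI nuclei to obtain your share.
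4. From stage 27, also drop cells with choline acetyltransferase, or cross-check with Brn3a. Early cholinergic amacrine cells lie among ganglion cells and have Islet1 without Prox1 or Brn3a. Their exact onset is uncertain, and you should do this with Hu C/D too.
5. In each species, confirm that your marker avoids AP2α-positive cells and that Islet1 and Hu C/D largely agree in the oldest specimens. Neither check replaces step 4.
6. To pair two mouse antibodies, dilute the first until only tyramide amplification reveals it, about 1:5,000 for Islet1. Develop it, then stain normally with the second. Confirm that the ordinary secondary cannot see the first.

This scheme comes from chick colocalization without lineage tracing, so validate it in duck against Brn3a, which may itself miss some ganglion cells. Stop at the equivalent of chick day 6, and describe any RMO270 totals as mixed precursors and young neurons.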